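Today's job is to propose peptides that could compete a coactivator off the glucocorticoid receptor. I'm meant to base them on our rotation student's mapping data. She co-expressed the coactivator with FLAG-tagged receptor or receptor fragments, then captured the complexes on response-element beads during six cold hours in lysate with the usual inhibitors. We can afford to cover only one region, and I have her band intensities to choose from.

What would make a fragment recover little coactivator? It might lack the contact surface, or it might have disappeared in the tube. Our usual inhibitors do little against the proteasome, and cutting a protein can make it a better substrate. Her starting inputs cannot distinguish these explanations, so I can't choose peptides yet.

I need a rerun with fresh MG-132, held at 20 µg/mL through lysis, dilution and binding in every sample, on top of the other inhibitors. A parallel DMSO series will tell me whether it matters, since the precedent is just one poorly documented Oct4 case. I'll blot unwashed reactions, beads and all, and divide the six-hour signal by the starting signal. I want roughly one for every receptor construct and the coactivator, and I'll cut the time if necessary.

Next I'll check that the element's configuration allows recruitment. Fragments may also shift coactivator expression, so if inputs differ greatly, I'll express it separately and add equal amounts. The peptides should cover a region whose removal weakens binding despite similar bait recovery.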